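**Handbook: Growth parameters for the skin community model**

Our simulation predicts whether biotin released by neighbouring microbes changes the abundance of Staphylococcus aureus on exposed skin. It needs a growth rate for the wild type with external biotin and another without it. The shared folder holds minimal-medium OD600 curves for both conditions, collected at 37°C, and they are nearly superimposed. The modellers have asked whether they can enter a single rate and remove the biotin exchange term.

Keep the term until you have rates at the temperatures being simulated. A bacterium that makes biotin may gain nothing from a supply at its optimum but benefit in cooler conditions, and exposed skin is usually cooler than 37°C. Entering one rate would guarantee that the model predicts no benefit.

1. Choose the temperatures first, because this matters most. Run both treatments below, at and above the optimum, including the model's temperature. If only one run is possible, use 30°C, where biotin may increase the growth rate by around half.
2. Treat medium that may contain biotin with streptavidin, because a few nanomolar is enough to hide a difference.
3. Wash an overnight culture once and dilute it to OD600 0.0001 to limit carryover. Test any larger inoculum first, since it brings more biotin.
4. Compare no biotin with 4 nM. Shaken 48-well plates with 500 µL per well, read every 15 minutes, are one suitable format.
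5. Include a synthesis mutant if available. Growth only with biotin confirms depletion. If this control works and the wild type shows no difference, try another temperature before starving the cells further.
6. Budget for the slower culture using time = lag + doubling time × log2(target OD/starting OD). Allow about 40 hours at 30°C so that you capture its exponential phase.
7. Fit ln(blank-corrected OD) against time over that phase. The slope is the growth rate the model needs, and ln2/slope is the doubling time.
8. Label each rate with its temperature and medium, since it may not transfer to others. Merge the two rates only for conditions where they agree.

Support for this temperature effect is limited, and results differ among labs. Confirm it with independent cultures of the modelled strain before relying on the predictions.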